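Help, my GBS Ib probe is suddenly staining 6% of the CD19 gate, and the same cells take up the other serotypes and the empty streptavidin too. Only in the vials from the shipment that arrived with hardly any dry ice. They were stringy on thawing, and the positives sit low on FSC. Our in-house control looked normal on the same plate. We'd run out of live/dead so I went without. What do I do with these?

Those are almost certainly dead and dying cells from the shipment warming up. They sit low on FSC and soak up any probe, including empty streptavidin, and the stringiness is released DNA. Your normal in-house control says the Ib probe is fine. Don't report frequencies from this run, since tighter gating won't reliably rescue it.

Get viability dye before thawing any more, then test one vial. Thaw quickly, dilute into warm medium with about 50 to 100 µg/mL DNase I, and leave it for 10 to 15 minutes without EDTA. Wash, filter at 40 to 70 µm and count. Stain with a fixable viability dye in protein-free PBS, or use DAPI or 7-AAD if you're running unfixed. Gate live singlets and exclude streptavidin binders, and the 6% should collapse.

Above roughly 70% viability, the samples are probably usable if you have enough live B cells. Below that, magnetic dead cell removal can help, although it costs cells. Below about 50%, I'd ask for replacements and keep these for antibody cloning at most, because selective loss, especially of plasmablasts, distorts frequencies.

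Keep the remaining vials in liquid nitrogen and flag the whole shipment in your records. Tell the sender today and ask for any temperature log and backup aliquots, as courier claims have deadlines.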